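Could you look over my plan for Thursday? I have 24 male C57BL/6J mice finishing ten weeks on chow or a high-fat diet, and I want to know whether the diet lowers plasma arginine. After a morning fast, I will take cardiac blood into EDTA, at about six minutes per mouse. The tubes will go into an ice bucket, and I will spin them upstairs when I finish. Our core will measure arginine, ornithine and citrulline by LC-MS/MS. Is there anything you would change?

Bring the centrifuge downstairs and spin every tube as soon as it is drawn. Your first sample would otherwise wait over two hours, which can leave arginine below 20 µM and ornithine above 150 µM, even with ice, EDTA and a clean puncture. Arginase probably converts one into the other in the tube. You could lose four fifths of the arginine while looking for a diet effect of perhaps one fifth.

1. Recruit a second person to process tubes, or space the mice further apart.
2. Take off the plasma straight after each spin, quick-freeze it and store it at −80°C.
3. Log each interval from draw to freezing.
4. Have the core deproteinize promptly on thawing, since plasma also contains arginase.
5. Before averaging, look for mice with very low arginine, high ornithine and an ordinary sum of the two.

Fatty diets can injure the liver and raise plasma arginase, so equal waits may bias your groups unequally. Evidence for the loss on ice is preliminary. If you cannot avoid waiting, first split blood from several mice per diet and compare immediate spinning with your longest hold.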